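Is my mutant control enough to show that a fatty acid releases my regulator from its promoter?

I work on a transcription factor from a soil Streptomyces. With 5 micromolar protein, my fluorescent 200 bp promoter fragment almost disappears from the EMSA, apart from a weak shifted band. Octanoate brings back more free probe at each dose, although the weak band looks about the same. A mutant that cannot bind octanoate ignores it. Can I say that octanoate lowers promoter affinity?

Not yet. That unchanged band suggests octanoate may be preventing protein-DNA precipitation, which would also require the pocket your mutant lacks. Rescan with the wells included. Express free probe, complex, wells and smear as fractions of the DNA-only lane's total, and count the remainder as missing. Release drains the complex, whereas solubilization drains well or missing signal. Then measure Kd by thermophoresis in centrifuged samples, under conditions where little pellets. Compare no ligand, saturating octanoate and a nonbinding analogue. Claim lower affinity only if octanoate's effect clearly exceeds the analogue's and your replicate scatter.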